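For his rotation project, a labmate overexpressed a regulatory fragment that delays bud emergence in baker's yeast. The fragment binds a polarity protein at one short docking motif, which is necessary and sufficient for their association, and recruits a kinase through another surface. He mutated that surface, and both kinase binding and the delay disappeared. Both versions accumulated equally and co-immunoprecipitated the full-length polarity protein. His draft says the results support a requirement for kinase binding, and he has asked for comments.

A co-immunoprecipitation band appears when enough of a partner stays attached to the bait through lysis and washing. Any sufficiently stable contact can produce it. When two proteins meet at several sites, a mutation can therefore break one while the band persists, and each site has to be examined separately.

This fragment has one docking motif on its target, and the motif is both necessary and sufficient. No second attachment is available to keep the polarity protein on the beads. His full-length pull-down already tests the contact in question, so it is the right control and a panel of target deletions is unnecessary.

He can finish the analysis in the ordinary way.

1. He should confirm that the binding and budding experiments used the same fragment, tag and induction conditions, so that the blot describes the protein that produced the phenotype.
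2. He should show the input lanes and an untagged control, establishing that both partners were available and that neither simply sticks to the beads.
3. He should compare the recovered polarity protein and kinase with the amount of fragment precipitated, using unsaturated exposures. Showing both partners from the same samples makes the selective loss easy to judge.
4. He should plot bud emergence for empty vector, original fragment and mutant across independent cultures, so readers can see how completely the delay is relieved.

Provided those routine checks are in order, his conclusion stands. Suitable wording would be: "The mutation removed detectable kinase binding and relieved the budding delay while preserving association with the polarity protein, supporting a requirement for kinase binding in inhibition."

He should avoid saying that affinity is unchanged, since a qualitative pull-down from overexpressing cells does not measure it. The blot also does not establish that the kinase touches the fragment directly. His draft makes neither claim, and it can go forward.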